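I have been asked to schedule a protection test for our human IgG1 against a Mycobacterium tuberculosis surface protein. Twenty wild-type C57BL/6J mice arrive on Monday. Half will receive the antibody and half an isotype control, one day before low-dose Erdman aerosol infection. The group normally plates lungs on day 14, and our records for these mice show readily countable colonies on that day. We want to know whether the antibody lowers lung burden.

A hasty decision to reject day 14 would cost an extra week of containment housing and another injection, all to fix a problem these animals do not have.

The harvest date needs rethinking when the mice carry human Fcγ receptors in place of their own. Untreated animals of that kind can hold fewer lung bacteria than wild-type mice at two weeks and catch up by about four, so an early harvest may leave little room to see protection. For them I would choose about day 21 and give a second dose on day 10.

Monday's delivery, though, is wild-type C57BL/6J. The antibody is human, but the early gap appears in untreated mice, so the antibody's origin cannot create it. Two weeks is workable in our strain, and our own records agree.

I will book day 14, plate serial dilutions of lung homogenate, and compare mean log10 colony-forming units between the groups, with a 95% confidence interval. As always, I will confirm that the controls sit well above the detection limit.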